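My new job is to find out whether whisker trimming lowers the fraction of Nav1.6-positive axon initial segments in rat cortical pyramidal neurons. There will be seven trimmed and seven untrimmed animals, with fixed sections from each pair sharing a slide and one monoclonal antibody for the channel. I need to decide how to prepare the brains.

Staining batches are everyone's first worry, but sharing slides takes care of them. What bothers me is that every negative call rests on one site remaining recognisable after chemical treatment. Modify a site or its surroundings, and plentiful protein can read low. The lipid carrier ApoE does this on blots: one antibody sees it poorly until its sialic acid sugars are removed, possibly because they mask the site.

My modification would come from the fixative. If it hid more channel in trimmed rats, I would invent a case of plasticity.

In mouse Purkinje cells, a mutant Nav1.6 deficit seen with paraformaldehyde can vanish with glyoxal and a better antibody, probably through better access and signal. For rat cortex I can only suspect this. I'll pilot antibodies on controls, then compare paraformaldehyde with 3% glyoxal, 0.75% acetic acid and 20% ethanol, pH 5.0, holding antibody and landmark constant. Purkinje segments are best found by their Kv1.2-positive pinceaux, but pyramidal cells have none, so I'll use ankyrin-G. I won't report any reduction seen only with paraformaldehyde.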